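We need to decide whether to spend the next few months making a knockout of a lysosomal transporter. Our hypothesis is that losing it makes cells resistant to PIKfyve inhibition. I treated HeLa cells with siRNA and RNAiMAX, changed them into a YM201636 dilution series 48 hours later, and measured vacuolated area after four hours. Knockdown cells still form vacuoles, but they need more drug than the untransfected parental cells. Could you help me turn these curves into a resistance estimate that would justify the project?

Repeat the dosing before committing to the knockout. A resistance estimate assumes that both groups received the same dissolved concentrations. YM201636 can precipitate with transfection reagent left after one medium change, and only your knockdown cells had met that reagent. Lost drug would shift their curve in the direction you describe. Their vacuoles offer little reassurance, since HeLa cells show mild effects with just 100 nM over four hours.

1. Set up targeting siRNA, non-targeting siRNA, reagent-only and untransfected groups, each with a vehicle control. Confirm the knockdown.
2. Warm at least 8 mL of complete medium for each 35 mm dish. Make the dilution series in fresh medium that has had no contact with RNAiMAX, keeping DMSO constant.
3. Aspirate each dish, gently add about 2 mL of drug-free complete medium, rock, and aspirate again. **Give every dish at least three of these washes**, keeping the cells wet. A 48-hour delay has not been shown to make them unnecessary.
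4. Apply the series and incubate for four hours from addition.
5. Examine the dishes for crystals after dosing and before imaging, alongside transfected vehicle controls.
6. Compare the reagent-only and untransfected responses. If the former is weaker, or you find precipitate, rerun with extra washes before extending the dose range.
7. Once those controls agree, fit curves for independent repeats. Calculate fold resistance as the EC50 with targeting siRNA divided by the EC50 with non-targeting siRNA, and report its confidence interval.
8. Seek confirmation with a second siRNA and with apilimod at about 30 to 100 nM for four hours.

You cannot rescue the existing curves with a correction factor. The precipitation is known from bench observation, the fraction lost is unmeasured, and three washes is simply an inexpensive precaution. If resistance survives washing and also appears with apilimod, the knockout is a reasonable investment. If it disappears, these curves do not justify the project.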